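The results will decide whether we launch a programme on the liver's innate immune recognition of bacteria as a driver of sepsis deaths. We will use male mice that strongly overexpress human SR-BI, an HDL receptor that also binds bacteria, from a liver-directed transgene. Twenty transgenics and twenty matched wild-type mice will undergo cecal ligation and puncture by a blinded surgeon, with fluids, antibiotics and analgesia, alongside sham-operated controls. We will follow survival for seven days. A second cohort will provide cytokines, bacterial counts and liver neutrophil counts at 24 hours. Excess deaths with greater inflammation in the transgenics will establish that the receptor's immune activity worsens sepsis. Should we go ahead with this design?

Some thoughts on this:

Cecal ligation varies with the operator, but blinding, matching and standard supportive care should keep that variation from favouring either genotype. Are twenty mice per group enough? Near fifty percent mortality, the standard error of the difference is about sixteen percentage points, so only a large effect will show reliably. That limits a negative result without undermining a clear positive one.

What has the receptor been doing before surgery, though? Hepatic SR-BI removes cholesteryl esters from HDL, and strong overexpression drives circulating HDL very low. These mice will therefore enter sepsis after a lifetime of altered lipid transport. HDL binds and neutralises endotoxin and lipoteichoic acid, so with less of it, the same bacterial leak can stimulate macrophages more strongly throughout the body.

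Does the shortage reach other organs? Mouse adrenals rely heavily on HDL cholesterol to make corticosterone. Depleted stores may suffice at rest, then fail when sepsis demands a sustained surge. With that brake weakened, cytokines rise, blood pressure falls and more animals die. Restricting the transgene to the liver offers no protection, because the liver drains a shared plasma pool.

Could the planned measurements tell these routes from bacterial recognition? Shams never face the same demand, so they could look normal. Higher cytokines and more liver neutrophils fit all three explanations, with or without a change in bacterial counts. The hoped-for result could thus appear even if the receptor's binding of bacteria contributed nothing.

I would not let this design decide the programme. I am very confident that HDL will be low, and think the risk of this affecting survival is substantial. First measure HDL and the corticosterone response to sepsis in a small cohort. Then build the survival experiment around a comparator with similarly low HDL but no extra receptor, such as apoA-I-deficient mice, with corticosterone equalised if it differs. Excess deaths beyond that comparator would give a much firmer reason to pursue the liver's immune activity.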